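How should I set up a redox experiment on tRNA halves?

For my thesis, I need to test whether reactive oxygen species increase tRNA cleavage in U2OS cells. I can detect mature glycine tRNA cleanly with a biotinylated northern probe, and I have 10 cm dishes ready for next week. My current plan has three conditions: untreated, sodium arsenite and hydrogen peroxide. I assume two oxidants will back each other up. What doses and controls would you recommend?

Make 100 µM menadione for 2 hours your main condition. Your two reagents will probably disagree, because each supplies a different part of the process.

Halves start forming when angiogenin and its relatives come off their inhibitor, RNH1. They pile up further when oxidation shuts down RTCB, a ligase that likely closes the nicks again. Arsenite only unleashes the RNases, and it does so even with the antioxidant N-acetylcysteine (NAC) present, so its band would not demonstrate oxidation. Peroxide only shuts down RTCB, leaving you few halves or none. Menadione triggers both, and NAC wipes out the response.

For next week, set up four dishes per replicate: solvent, 5 mM NAC alone, menadione alone, and menadione with NAC. Don't bother spiking arsenite into the menadione, as the yield won't improve. Extract RNA and hybridize for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. Treat this first blot as a test of the advice, because it rests on single doses in one line and not every lab sees the same thing.

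Then probe for pieces of precursor tRNA-Tyr. These collect when RTCB stops joining exons and can show up in 15 minutes. Seeing them without halves points to RNases that are still inhibited, while modest halves without them point to active RTCB.

To test release directly, give cells 48 hours to express C-terminally His-tagged angiogenin before stressing them. Immunoprecipitate the tag from the cytoplasmic fraction and blot for angiogenin and RNH1. Release lowers the RNH1 recovered per unit of angiogenin.

Your original reagents are useful for dissecting the mechanism. Try 500 µM arsenite and 1 mm-equivalent peroxide, meaning 1 mM, separately and together for 2 hours, expecting the pair to beat either one.

Finally, reproduce the rescue with a non-thiol antioxidant, since NAC can react directly with menadione. If your thesis credits angiogenin specifically, you will need a knockout or knockdown too.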